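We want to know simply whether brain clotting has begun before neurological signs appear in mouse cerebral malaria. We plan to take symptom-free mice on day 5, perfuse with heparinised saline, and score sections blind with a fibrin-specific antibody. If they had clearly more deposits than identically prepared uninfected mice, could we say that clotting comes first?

Leftover plasma fibrinogen is the obvious objection, but your fibrin-specific antibody deals with it. You are also measuring after a wash, which lowers the total whenever some of the target is poorly attached. Cultured intestine, for example, can seem unresponsive because its responding villi fall off and are discarded with the medium. In your model, early coagula are mobile, and flushing probably removes them and delays the apparent onset.

That loss may well happen here, but you are supposing a positive result. Any coagula you missed would mean that clotting was more extensive or began sooner, and it would still precede the signs.

So yes, you could. Perfuse as planned, compare groups with each mouse as one replicate, and report that clotting is under way by day 5, before neurological signs.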